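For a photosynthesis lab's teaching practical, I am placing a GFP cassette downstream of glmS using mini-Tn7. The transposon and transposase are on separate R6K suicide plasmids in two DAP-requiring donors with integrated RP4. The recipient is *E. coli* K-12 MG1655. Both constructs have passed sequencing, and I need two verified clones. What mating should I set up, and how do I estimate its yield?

Resistant colonies come from cells that receive both plasmids and complete transposition before losing them. Their expected number is the frequency of that event times the recipients plated. In wild-type *Rhodobacter sphaeroides*, the frequency can be so low that plates stay empty, making an additional helper strain or pre-expressed transposase worthwhile.

Here the recipient is *E. coli* K-12, in which RP4 transfer and Tn7 insertion both work readily. It also lacks the pir gene needed to replicate the delivery plasmids. The standard triparental mating should comfortably supply two clones.

Wash the three cultures, mix equal amounts, and spot them on LB agar with DAP. After several hours at 37°C, resuspend and plate dilutions on LB containing the transposon's antibiotic but no DAP. Count recipients on plain LB. After correcting for dilution and plated volume, divide resistant CFU by recipient CFU to get the frequency.

Restreak a few colonies, verify the glmS junction by PCR, and check fluorescence. There is no reason to build an extra strain first.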